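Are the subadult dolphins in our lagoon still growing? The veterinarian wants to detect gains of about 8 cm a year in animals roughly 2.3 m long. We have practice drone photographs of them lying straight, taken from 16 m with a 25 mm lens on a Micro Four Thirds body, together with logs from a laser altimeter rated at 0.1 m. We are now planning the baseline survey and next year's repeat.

Fly both surveys near 45 m. A body of length L at height H spans n = fL/(pH) pixels, given focal length f and pixel pitch p. Hence L = npH/f, and height error s contributes Ls/H. Subtracting two surveys gives √2 × Ls/H. Tilt and faulty readings over water can push s to about 0.35 m, despite the rating. This puts 7 cm of noise into growth at 16 m, but only 2.5 cm at 45 m. Including coarser pixels, expect total scatter to roughly halve. Evidence for this s is limited, so check it by repeatedly hovering over a known length.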